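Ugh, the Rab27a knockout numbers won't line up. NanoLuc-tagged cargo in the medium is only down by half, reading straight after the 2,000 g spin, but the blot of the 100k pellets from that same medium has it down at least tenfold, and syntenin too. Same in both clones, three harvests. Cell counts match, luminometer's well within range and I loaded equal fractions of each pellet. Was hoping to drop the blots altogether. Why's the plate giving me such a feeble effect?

Most likely the plate is also counting NanoLuc that isn't in vesicles. A 2,000 g spin leaves free or cleaved reporter in the medium, and that can escape independently of Rab27a. If roughly 45% of your wild-type signal is this background, a tenfold drop in the rest gives you just the halving you see. With syntenin agreeing in both clones, I'd trust the blot and treat the plate's twofold as a probable lower bound on the vesicle effect.

Free reporter isn't a big contributor in every system, so check yours. Read the input, 100k supernatant and resuspended pellet from both genotypes, in matched buffer and corrected for volume. Make sure the fractions add up to the input, since losing part of a small knockout pellet would exaggerate the drop. I'd expect similar supernatant signals and a roughly tenfold difference in the pellets. If you include a 10,000 g spin, read that pellet too, as larger vesicles could account for some of the gap. If the 100k pellets differ only twofold by luminescence, blot for NanoLuc to look for a cleaved fragment.

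For a plate-only assay, try treating medium with proteinase K, starting around 100 µg/mL for 30 minutes at 37°C, then inhibit it before lysing and reading. This requires the tag to be inside the vesicles, and a protease plus Triton control should lose nearly all signal. Otherwise, read NanoLuc in pellets or size-exclusion fractions. Once either method tracks the blots, you can drop them for routine runs.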